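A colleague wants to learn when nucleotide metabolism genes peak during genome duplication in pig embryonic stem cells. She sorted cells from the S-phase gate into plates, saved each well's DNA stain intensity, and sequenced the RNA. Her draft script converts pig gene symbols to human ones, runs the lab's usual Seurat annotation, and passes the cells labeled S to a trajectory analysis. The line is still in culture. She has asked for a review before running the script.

Most people would start as she has, by converting symbols and keeping the S calls. That filter is the most important thing to remove, because it could throw away most of her correctly sorted cells.

Seurat needs no positive evidence to call G1. It only needs negative S and G2/M scores, measured against loosely matched control genes. In S-phase mouse embryonic stem cells, this can describe over half the sample, although zero-centered scores would predict about a quarter. The S label tends to capture early S, while late S can be called G2/M. Her trajectory could therefore cover only the beginning of the process.

The suspected cause is a mismatch with the human tumor markers, which renaming genes cannot repair. The roles of species and cell type are unresolved, and the rate in pig is uncertain. She can check by plotting the labels against her saved DNA intensities, which should also provide her provisional ordering.

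Progression markers from mouse or human lines may not transfer, so she should derive pig markers as follows.

1. Sort fresh cells across S, plus G1 controls. Lyse each with carboxylic acid magnetic beads, which hold the chromatin, and make full-length RNA libraries from the supernatant.
2. Amplify the retained DNA and collect about four million reads per cell.
3. Count reads in 40–80 kb bins, or wider ones for sparse coverage. Normalize to G1 and call replicated bins with a two-state hidden Markov model.
4. Mask X, abnormal chromosomes and blacklisted regions. Compute the percentage of remaining bins replicated, keeping cells at 10–90%.
5. Model log expression against that percentage with generalized additive models. Retain genes at a false discovery rate of 0.01–0.05 with at least 1 TPM in at least 20% of cells.
6. Verify that a diffusion map of these genes follows replication, then confirm in her original plates that PLK1 rises along the trajectory.

She should use the resulting markers only for ordering within S.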